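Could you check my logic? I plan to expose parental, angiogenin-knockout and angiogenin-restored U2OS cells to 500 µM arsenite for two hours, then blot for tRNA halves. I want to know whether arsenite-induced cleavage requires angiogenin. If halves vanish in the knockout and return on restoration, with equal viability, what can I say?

Your inducer disturbs cells in several ways, which causes trouble whenever a conclusion names one of them as the trigger. The antioxidant N-acetylcysteine leaves arsenite's cleavage intact, so blaming oxidation would be risky. For that you would use two hours of 100 µM menadione, which N-acetylcysteine does block. It both releases RNases from RNH1, like arsenite, and inhibits RTCB ligase, like peroxide.

Your question, though, concerns which enzyme is required. Arsenite may well bypass oxidation, but loss and restoration of halves would mean the same either way. Go ahead unchanged. Reports on these treatments are mixed, so check induction in your parental lane. Given your supposed result, you can say that arsenite-induced cleavage requires angiogenin in these cells.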